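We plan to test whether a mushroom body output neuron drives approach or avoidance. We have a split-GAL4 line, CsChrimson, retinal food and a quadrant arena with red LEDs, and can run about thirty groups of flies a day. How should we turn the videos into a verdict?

You can't activate those cells without also supplying transgenes and light, and whatever accompanies a treatment can contribute to its apparent effect. Lipid-protein particles used to ferry a signal into blood progenitor cultures, for instance, can increase cell numbers with nothing aboard. If your equipment attracts flies, you will overstate approach and miss mild avoidance.

That can happen, though nobody knows why. Effector-carrying empty split-GAL4 flies can seek red light even where empty GAL4 flies are indifferent, so a score of zero could mean aversion. Cross both empty hemidrivers to your CsChrimson stock, and interleave identically reared, retinal-fed groups. Calculate (lit − dark)/total over the last five seconds of two 30-second light periods, with quadrants swapped. Report avoidance if your line is reliably below that control, and approach if reliably above.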